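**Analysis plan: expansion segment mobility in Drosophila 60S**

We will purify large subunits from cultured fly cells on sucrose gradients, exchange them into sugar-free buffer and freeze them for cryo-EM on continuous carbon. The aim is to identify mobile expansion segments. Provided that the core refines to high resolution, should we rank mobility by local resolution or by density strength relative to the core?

A quick ranking by either measure could report preparation damage as mobility. Frozen human 60S prepared with little sucrose can aggregate and lose peripheral rRNA order, even on continuous carbon with a core near 2 Å. That rests on limited evidence from HeLa subunits, so we will treat it as a risk for fly material and amend the preparation.

One pool will be divided. Half will follow the planned exchange. The other half will keep sucrose at every stage, since it is unclear which one needs it. We will start from the human stock level of about 12% and include a grid at about 1% in the first screen, without assuming that these amounts are optimal.

Aggregation will be assessed on duplicate grids. Maps will be calculated from equal numbers of particles and filtered to about 6 Å. Segments that gain density with sucrose will be reported as sensitive to preparation. Those that are weak in both maps will remain unexplained at this step.

Both proposed measures will serve only as descriptions. We will call a segment mobile when classification recovers it intact in distinct functional positions.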